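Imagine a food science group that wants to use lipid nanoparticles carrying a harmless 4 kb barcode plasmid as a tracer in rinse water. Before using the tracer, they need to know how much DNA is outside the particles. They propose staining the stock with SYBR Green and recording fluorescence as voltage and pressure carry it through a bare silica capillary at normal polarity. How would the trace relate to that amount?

Arrival time is distance divided by net speed, which combines pressure flow, electroosmotic flow and electrophoresis. Plasmid and particles have similar mobilities and can arrive together at normal polarity, so one peak cannot prove encapsulation. Suppressing electroosmosis with a dynamic neutral coating and applying −10 kV with 0.6 psi changes the balance and brings free DNA out first. Both observations are qualitative and concern one 3 kb plasmid with ALC-0315 particles, so this tracer could differ. Try reversal, and quantify against matrix-matched standards only if two known spikes enlarge a separate peak as expected.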